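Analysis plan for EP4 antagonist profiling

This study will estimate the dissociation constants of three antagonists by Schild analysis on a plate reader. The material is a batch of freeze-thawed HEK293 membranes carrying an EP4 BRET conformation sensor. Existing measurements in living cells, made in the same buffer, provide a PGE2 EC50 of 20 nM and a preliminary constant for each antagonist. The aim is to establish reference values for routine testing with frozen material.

Cellular constants will not be assumed to hold in membranes. Disruption often weakens ligand binding at prostanoid receptors, despite matched buffer and a readout without amplification. Reusing the cellular ranges could leave agonist curves unfinished and antagonist shifts too small to fit.

The design will assume a membrane EC50 of 200 to 600 nM, or 10 to 30 times the cellular value. Control curves will comprise eight half-log points from 6 nM to 20 µM. Curves with antagonist will extend further as solubility allows, and antagonist doses will accommodate roughly tenfold weaker binding.

Raw baselines, amplitudes and saturation will be reviewed before normalization. Each dose ratio, r, will be the EC50 with antagonist divided by the control EC50 from the same preparation. We will regress log(r − 1) on log antagonist concentration and, if the slope is consistent with one, read log KB from the horizontal intercept.

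Because laboratories differ on whether this loss occurs, the analyst must check it against intact-cell wells run in parallel. Constants will be reported separately for each preparation.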